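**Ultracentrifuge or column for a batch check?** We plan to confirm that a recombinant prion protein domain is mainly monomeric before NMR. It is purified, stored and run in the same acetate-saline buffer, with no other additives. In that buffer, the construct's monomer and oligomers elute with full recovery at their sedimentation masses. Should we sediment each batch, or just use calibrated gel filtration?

**Best answer.** Inferring size from elution is risky whenever a protein might stick to resin, since retention makes large particles look small. Detergent-treated prions from late-disease brain can emerge near BSA despite being mostly large multimers, apparently freed by micelles that also dominate scattering. Labs' results vary, and early or amplified material can truly be small, so check such samples by sedimentation.

Micelle artefacts need detergent, and delay from adsorption alone would show up as disagreement with sedimentation. Your sample contains no detergent, and its elution already agrees with sedimentation. Use gel filtration, compare the peak with your standards, and take the monomeric batches to NMR.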